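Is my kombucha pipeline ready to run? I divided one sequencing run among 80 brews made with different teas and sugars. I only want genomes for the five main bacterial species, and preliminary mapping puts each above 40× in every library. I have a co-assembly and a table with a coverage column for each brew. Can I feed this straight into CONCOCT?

A quick verdict based on "one run, 80 brews" would wrongly send you off to redesign a sound experiment. Heavy multiplexing causes trouble when it pushes the genomes you want toward zero coverage in individual libraries. CONCOCT's log profiles then reflect pseudocounts and sampling luck, and you would do better to consider fewer, deeper libraries or a multinomial binner working on raw counts.

Your five species exceed 40× per library, so they are nowhere near that range. Run CONCOCT normally with all 80 columns, using your usual minimum contig length of around 1 kb or more. Leave the columns unmerged, because variation among brews is what helps tell the species apart.

Afterward, look for missing or duplicated single-copy genes and compare each bin against related reference genomes. People report differing outcomes with these tools and designs, so that check is worth doing on your own material. Revisit the choice of binner if you later pursue rare members at only 1–2× per brew.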